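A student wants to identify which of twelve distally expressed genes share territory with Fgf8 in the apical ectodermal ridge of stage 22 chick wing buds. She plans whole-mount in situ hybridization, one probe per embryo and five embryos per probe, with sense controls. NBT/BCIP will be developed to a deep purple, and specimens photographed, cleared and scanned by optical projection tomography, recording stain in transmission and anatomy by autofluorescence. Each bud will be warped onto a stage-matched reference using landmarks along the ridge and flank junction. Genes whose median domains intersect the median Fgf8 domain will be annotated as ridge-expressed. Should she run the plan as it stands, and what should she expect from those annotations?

The ridge is a thin strip of epithelium lying directly on distal mesenchyme, so a mapping error of a few tens of micrometres can change the tissue to which a gene is assigned. Probe penetration should be adequate for such a superficial structure, and sense controls will reveal general background. Stage matching and medians across five embryos should reduce random differences in shape, although they cannot remove an error shared by all five.

Such an error could come from the stain itself. Dense NBT/BCIP precipitate absorbs both the excitation light and the emitted autofluorescence. In a deeply stained Fgf8 specimen, the ridge is therefore likely to appear dim or absent in the very scan used to define anatomy. The apparent edge of the bud would retreat towards the mesenchyme, and ridge landmarks would be placed on that false edge.

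The transmission scan would still record the stain, but warping would displace or distort it relative to the reference. Flank landmarks are too distant to correct this. Strong mesenchymal staining could likewise erase part of the tip, so each probe would acquire its own registration bias. Combined with optical blur and a rule that accepts any intersection, this could readily make adjacent domains overlap. Sense controls would look reassuring because they contain little precipitate.

She should therefore expect a substantial risk of genes from the underlying mesenchyme being annotated as ridge-expressed, with some true overlaps possibly missed. The absorption is certain, while the number of wrong calls cannot be predicted.

The plan should not run unchanged. She should stop development at a light stain that leaves the ridge outline visible in autofluorescence, and section stained buds for each of the twelve genes to establish whether signal lies in ridge ectoderm. The tomography can then describe overall domains, with the ridge annotation resting on the sections.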